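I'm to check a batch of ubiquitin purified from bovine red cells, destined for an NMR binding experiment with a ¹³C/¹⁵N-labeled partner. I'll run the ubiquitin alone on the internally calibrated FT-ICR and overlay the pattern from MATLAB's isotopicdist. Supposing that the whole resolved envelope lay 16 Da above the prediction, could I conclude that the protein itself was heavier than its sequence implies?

Calibration error can't plausibly account for 16 Da with an internal calibrant present.

A simulated reference in a labeling project does make me ask whether the software is being stretched beyond its design. Near full ¹³C/¹⁵N enrichment, isotopicdist with merely edited abundances can put protein peaks over 15 ppm out, probably because its settings assume natural abundance. Such work calls for a direct calculator like emass.

But that problem needs an enriched molecule, and mine comes from ordinary cattle. The labeled partner never enters the spectrometer, so I'm using the function exactly as intended.

Yes, I could conclude that the protein carries extra mass, with one added oxygen the obvious candidate. I'll enter the ordinary formula, keep the default abundances and make the overlay as usual. If the shift appears, I'll simulate the oxidized form in the same way.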